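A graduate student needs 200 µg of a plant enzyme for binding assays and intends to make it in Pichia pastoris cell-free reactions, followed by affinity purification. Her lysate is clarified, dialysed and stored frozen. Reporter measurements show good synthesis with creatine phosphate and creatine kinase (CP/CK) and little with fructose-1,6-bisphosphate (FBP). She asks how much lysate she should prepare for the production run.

Most people would first divide 200 µg by the CP/CK yield and scale up that recipe.

Question 1. Why is that calculation premature?

Answer. She has only ranked the sources after dialysis. CP/CK is self-sufficient, but FBP depends on native glycolysis, which probably loses necessary small molecules through the membrane. In Pichia lysate that was never desalted, the order can flip, with FBP producing roughly double what CP/CK does. Topping up dialysed material with NAD and phosphate apparently fails to achieve this, so she needs a new preparation.

Question 2. Which experiment should come before scaling up?

Answer. She should take up each gram of washed cells in 1 mL of 30 mM HEPES (pH 7.4), 100 mM potassium acetate and 2 mM DTT with protease inhibitors. Cold beating with 0.5 mm zirconia beads, starting with two 15-second bursts, is followed by five minutes at 1,500 g and ten at 8,000 g. Crucially, she dialyses just one portion. Both portions are then tested at 35% of reaction volume with each source at 20 mM, alongside template-free controls, using a single reporter.

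Question 3. How does she reach a dependable lysate volume?

Answer. First she tests crude lysate in triplicate with all eight on/off combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, dropping unhelpful additives. NAD may be harmful.

Because FBP interacts with magnesium, buffer and nucleotides, she optimises these jointly, plus potassium, using a central composite design with quadratic and two-way terms. A reasonable starting mixture contains 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. She tunes CP/CK separately, since FBP's advantage is not firmly established.

After checking lack of fit and predicted R², she verifies the recipe in independent lysates and adopts crude lysate with FBP if it equals or exceeds her best CP/CK result. She then needs 0.35 × 200 / Y mL of lysate, where Y is micrograms of her purified enzyme recovered per millilitre of reaction.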